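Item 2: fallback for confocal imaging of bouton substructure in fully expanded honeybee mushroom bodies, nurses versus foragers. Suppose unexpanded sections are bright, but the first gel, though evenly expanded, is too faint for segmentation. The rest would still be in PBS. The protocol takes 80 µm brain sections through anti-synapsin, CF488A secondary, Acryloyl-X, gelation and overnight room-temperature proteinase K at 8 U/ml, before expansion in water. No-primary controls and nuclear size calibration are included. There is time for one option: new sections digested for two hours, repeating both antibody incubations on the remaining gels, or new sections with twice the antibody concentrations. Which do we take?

A synapsin molecule in a bright section has already collected its antibodies. Their dyes then face polymerization radicals, a night of protease that releases unanchored fragments, and roughly fourfold swelling, which spreads the survivors through about sixty-four times the volume. A faint gel is understandable even when the first staining worked well.

Would twice the antibody help? Bright sections suggest that supply is not the main limitation. Accessible sites may already be nearly full, and any extra label would suffer the same losses. Even a full doubling is optimistic.

Would two hours of digestion do better? It should spare some label, but it leaves the radical damage and dilution untouched. It also changes the step that gave even expansion. Dense boutons could remain partly crosslinked and distort while nuclei swell normally, so nuclear calibration might miss errors in precisely the structures being compared between nurses and foragers.

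What would a fresh antibody meet in the remaining gels? They have already been homogenized and are waiting in PBS, which suits binding. Entry will be slow, but digestion has cleared much of the protein that crowded the boutons. Any dye delivered now escapes both polymerization and proteolysis.

The serious risk is that nothing recognizable remains, since overnight proteinase K destroys many epitopes. Yet digestion leaves peptides tethered through Acryloyl-X, and a short linear epitope can survive without the folded protein. Synapsin is abundant and concentrated, so partial survival could be useful. Fresh secondary may also bind anchored remnants of the original primary. Neither route is guaranteed, and the residual fluorescence does not prove either. Still, this option can add label after the losses while keeping a digestion known to expand evenly, which makes it the better gamble for measuring substructure.

I would repeat both antibody incubations on the remaining gels, treating nurses and foragers together, and then expand in water. Allow at least overnight for each incubation, with long washes, and carry the existing no-primary gels through the second round so that trapped secondary is not segmented as synapsin.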